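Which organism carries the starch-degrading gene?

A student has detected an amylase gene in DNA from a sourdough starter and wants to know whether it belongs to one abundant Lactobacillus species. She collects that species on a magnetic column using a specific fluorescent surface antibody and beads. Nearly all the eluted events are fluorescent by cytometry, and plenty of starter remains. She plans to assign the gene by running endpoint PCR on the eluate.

Most people would amplify straight away. However, the magnet collects targets plus whatever adheres to them. If N targets average f attached foreign cells, the eluate contains N × f outsiders. Even one per hundred gives ten thousand per million targets, enough for a misleading band.

Washing leaves f unchanged, but the attachments appear to involve proteins. Therefore, between bead binding and loading, wash away serum and apply 0.25% trypsin-EDTA for 15 minutes at 37 °C. Fluorescence and capture can survive. Evidence is narrow, so compare undigested recovery and check purity by sequencing before assigning the gene.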